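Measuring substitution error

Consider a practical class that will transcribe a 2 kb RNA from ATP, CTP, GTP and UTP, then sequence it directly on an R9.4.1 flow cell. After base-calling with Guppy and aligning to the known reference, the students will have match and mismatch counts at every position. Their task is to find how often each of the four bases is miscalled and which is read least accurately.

Group the positions by reference base. For each group, add the mismatches and divide by the total of matches and mismatches. Insertions and deletions lie outside this measure and should be reported separately if wanted. Expect U to have the highest rate, as it is the most error-prone base in unmodified RNA on this system.

A high U rate needs more care when it is offered as evidence of which base carries a modification. Both biotinylated cytidine and pseudouridine increase pooled errors mainly at U. Assigning an abundant base modification therefore calls for ranking individual sites after normalization to unmodified controls, then comparing the bases at the two ends of the ranking.

The class's transcript is made from the four ordinary nucleotides, so there is no modification to attribute to the wrong base. Its background error is the very quantity being measured, and normalizing to another unmodified sample would cancel it. The students should report the four pooled rates, together with the pore type and Guppy version, and name the base with the highest rate as the least accurately read.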